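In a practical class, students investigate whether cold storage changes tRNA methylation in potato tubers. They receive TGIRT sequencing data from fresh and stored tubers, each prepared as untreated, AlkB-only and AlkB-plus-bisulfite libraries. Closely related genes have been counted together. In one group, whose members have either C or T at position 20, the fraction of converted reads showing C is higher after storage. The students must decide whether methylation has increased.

**1. Could the signal rise without any m5C?**

Yes. The U-encoding members may carry a modification, probably acp3U, that withstands AlkB and often yields C calls with TGIRT. If those members become more abundant, pooled retention rises.

**2. What should be calculated for each condition?**

Use retention ≈ f·m + (1−f)·e, where f is the proportion encoding C, m is their conversion-resistant fraction, and e is the U members' C-call rate. Obtain f and e from AlkB-only reads, classified at positions other than 20 so that miscalls cannot determine membership. Suppose f is 0.6 and e is 0.5. Uridine alone then gives 20% retention, which a simple dilution correction would raise to about 33%.

**3. What would justify reporting increased methylation?**

Retention must rise within independently identified C members, or clearly exceed (1−f)·e and give a higher m once each condition's own f and e are allowed for. Failing that, students should exclude the site and report probable uridine miscalling, without describing it as a modified cytosine.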